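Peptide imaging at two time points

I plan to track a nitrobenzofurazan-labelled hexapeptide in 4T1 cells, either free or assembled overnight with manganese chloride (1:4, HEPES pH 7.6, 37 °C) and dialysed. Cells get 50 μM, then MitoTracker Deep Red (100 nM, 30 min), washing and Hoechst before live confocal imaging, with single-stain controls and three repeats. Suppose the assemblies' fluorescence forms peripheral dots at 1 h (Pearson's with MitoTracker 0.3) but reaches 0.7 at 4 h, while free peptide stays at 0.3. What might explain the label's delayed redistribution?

I'll compare the timescales first. A free hexapeptide could diffuse across a cell in seconds, so a delay of hours suggests confinement. Endocytosis takes minutes and acidification tens of minutes, while escape can take hours. Staining adds at least 30 minutes to each time point, but that leaves them well separated.

Why would assembly help? Roughly, a 0.5 µm endosome filled with 50 µM free peptide holds 2,000 molecules. One assembly, if 100 nm across, could bring in around 100,000, giving millimolar concentrations. Falling from pH 7.6 to about 5 could weaken manganese coordination and release enough peptide to perturb the membrane.

I also wonder whether the dots merely move inwards and crowd among mitochondria. That can raise Pearson's coefficient, but reaching 0.7 in a confocal section would take extensive overlap between puncta and tubules, so crowding is less likely to explain it all. Bleed-through is a weaker candidate, since the dyes' emission peaks are over 100 nm apart and the single-stain controls cover it.

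My likeliest explanation is that the assemblies enter by endocytosis, occupy peripheral endosomes at 1 h, then gradually loosen and release labelled material that associates with mitochondria by 4 h. Free peptide probably delivers too little to the cytosol to do the same. The fluorescence follows the label, so it doesn't establish that intact assemblies or manganese arrive. I'd test the route with an endolysosomal marker at intermediate times, expecting that overlap to fall as the label begins to trace mitochondrial tubules.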